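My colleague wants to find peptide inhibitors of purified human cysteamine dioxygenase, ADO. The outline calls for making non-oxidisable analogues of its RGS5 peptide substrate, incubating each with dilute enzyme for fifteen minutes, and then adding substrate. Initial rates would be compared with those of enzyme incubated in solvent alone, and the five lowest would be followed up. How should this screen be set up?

Add a short pilot before adopting the outline. With the related Arabidopsis enzyme PCO4, preincubation with unreactive RAP2.12 mimics at tenfold excess over substrate gives several times the held control's rate, while simultaneous addition gives little or no enhancement. ADO may behave differently, but a preincubation-only screen cannot show whether its results depend on the protocol.

Take three analogues and place each in either the enzyme mix or the substrate mix. Hold for fifteen minutes, combine to identical final concentrations, and normalise each rate to its own solvent control. Use an unrelated peptide to gauge nonspecific increases.

Measure freshly diluted ADO immediately as well, with and without analogue. A preincubated sample that exceeds both fresh samples and the held control suggests activation. One that only approaches fresh activity while the control falls can be explained by protection.

Remedy any holding loss first. Should preincubation still raise rates, try simultaneous addition and retain a preincubated arm for slow binders. If the orders agree, proceed with the outline as written.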